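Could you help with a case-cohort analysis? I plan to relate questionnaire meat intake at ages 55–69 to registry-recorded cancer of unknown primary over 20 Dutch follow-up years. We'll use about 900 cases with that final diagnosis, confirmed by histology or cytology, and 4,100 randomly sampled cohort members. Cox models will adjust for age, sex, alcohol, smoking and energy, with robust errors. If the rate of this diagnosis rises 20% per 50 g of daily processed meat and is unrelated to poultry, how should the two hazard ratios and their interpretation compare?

The hazard ratio should be about 1.20 per 50 g a day for processed meat and about 1.00 for poultry. The first means that, among people alike in the adjustment variables and still at risk, those eating 50 g more processed meat daily receive this diagnosis at a 20% higher rate. The second means that the rate does not vary with poultry intake.

The case-cohort design estimates the same ratios as the full cohort would, because the random subcohort represents the diets of the people at risk. Use case-cohort weights, such as Prentice weights, with your robust errors, and express both meats per 50 g so that the estimates are comparable. On a log-linear model, an extra 25 g of processed meat corresponds to about 1.10 and an extra 100 g to 1.44.

Cancer of unknown primary is partly defined by what the investigations fail to find, so it is a mixture of tumours. That would matter for a claim about a particular organ or mechanism. Your question concerns the rate of the final, microscopically confirmed diagnosis, which is exactly what you are counting, so the expected ratios stand.

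The observed estimates will scatter around those values. If processed meat intake has a standard deviation of roughly 15 to 20 g a day, your numbers would give a 95% interval of roughly 0.95 to 1.5 around 1.20. A real association of this size could therefore miss statistical significance. To claim that the two meats differ, put both in one model and test the difference between their coefficients directly.

I would report that higher processed meat intake was associated with a higher rate of microscopically confirmed cancer of unknown primary, while poultry showed no association, giving both intervals. As the diagnosis is rare, the absolute increase in risk would be small.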